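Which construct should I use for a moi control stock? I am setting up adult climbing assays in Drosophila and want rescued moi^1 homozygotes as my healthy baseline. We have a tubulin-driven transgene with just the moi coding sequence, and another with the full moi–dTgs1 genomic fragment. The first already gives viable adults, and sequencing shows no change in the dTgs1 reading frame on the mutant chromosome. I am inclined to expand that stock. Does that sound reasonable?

Moi and dTgs1 are translated from the same mRNA, and moi^1 lowers dTgs1 despite leaving its reading frame intact. Expect about half the normal amount. Use the full fragment with both genes functional. Supplying moi alone restores survival but leaves that shortage, which can mean sluggish larvae and unexpanded wings. A weakened baseline could mask impairment in your experimental flies, and adding catalytically dead dTgs1 will not fix it.

To check the stock, run replicated dTgs1 westerns on wild-type, mutant and rescued larvae, collected before the mutants die. Divide each band by its loading control, then by the wild-type ratio. The deficit should persist with moi alone and disappear with both genes. Check larval contractions, and score wings on all emerging adults before discarding any.

If extra dosage worries you, compare zero, one and two copies in wild type with matched insertion-site controls.

The mechanism of depletion is unknown, and the evidence does not extend to adult climbing. Compare your rescued flies with background-matched wild type in that assay before calling them normal.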